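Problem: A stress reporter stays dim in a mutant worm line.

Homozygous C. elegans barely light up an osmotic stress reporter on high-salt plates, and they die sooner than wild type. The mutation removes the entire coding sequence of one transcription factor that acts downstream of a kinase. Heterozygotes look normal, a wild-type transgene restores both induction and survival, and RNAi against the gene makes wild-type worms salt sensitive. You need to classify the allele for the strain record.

Answer: Record it as a loss of function. Recessiveness, rescue and matching RNAi survival can mislead when an allele makes an altered protein, because a factor stuck repressing its targets can give all three results. That possibility calls for knocking the gene down in the mutant to see whether the reporter recovers. This line has no coding sequence left, so there is no altered protein to remove, and the usual reading holds. List the allele as a null, and state that the factor is needed for normal reporter induction and survival on salt.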